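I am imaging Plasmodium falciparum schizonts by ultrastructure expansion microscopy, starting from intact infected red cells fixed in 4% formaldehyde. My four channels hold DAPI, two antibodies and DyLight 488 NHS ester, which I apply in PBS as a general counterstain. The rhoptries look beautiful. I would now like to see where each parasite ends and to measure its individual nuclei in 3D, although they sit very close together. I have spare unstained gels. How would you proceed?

Stain a spare gel with the NHS ester diluted in PBS containing 3% bovine serum albumin (BSA). Leaving BSA out seems sensible because its amines compete for the dye, but the diluent changes what you see. Plain PBS emphasises protein-dense structures such as your rhoptries. With BSA, the same dye outlines the red cell membrane, parasite plasma membrane and nuclear envelope.

1. Take gels that have been anchored, embedded, denatured and expanded as usual, and return them to PBS.
2. Block in 3% BSA for 30 minutes, apply primary antibodies and wash.
3. Prepare 10 µg/mL DyLight 488 NHS ester in 3% BSA/PBS with the secondaries and DAPI. BSA must be in this solution, since blocking alone leaves the protein-density pattern.
4. Incubate for 2.5 hours at room temperature, shaking gently in the dark.
5. Wash three times for 10 minutes in PBS with Tween-20, then re-expand in water.
6. Acquire Airyscan or comparable stacks at 0.2–0.3 µm spacing.
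7. Subtract the NHS channel from DAPI to sharpen the borders between nuclei. Build surfaces with an automatic threshold and inspect them for merges and splits.
8. Report expanded volumes, or divide by the cube of your measured linear expansion factor, about 91 for 4.5-fold expansion.

Before staining everything, try both diluents on pieces of one gel. In single slices of the BSA piece, look for a host outline, parasite boundaries and a rim around each nucleus. Judge boundary contrast rather than brightness, and confirm that subtraction preserves nuclear interiors. This check matters because the evidence is limited and the gain is unquantified. The mechanism is also unknown, so do not call the signal lipid-specific.

Keep a separate PBS piece for rhoptries, and record the diluent with every image.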